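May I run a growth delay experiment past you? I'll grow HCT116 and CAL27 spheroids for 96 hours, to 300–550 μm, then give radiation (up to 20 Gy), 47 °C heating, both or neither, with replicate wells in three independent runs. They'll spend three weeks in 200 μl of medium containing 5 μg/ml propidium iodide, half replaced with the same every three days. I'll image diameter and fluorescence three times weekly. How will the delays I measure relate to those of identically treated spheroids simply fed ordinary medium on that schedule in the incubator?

My first thought is whether three weeks with a DNA intercalator could slow growth or impair repair. Propidium iodide at 5 μg/ml is about 7.5 μM, and intact membranes largely exclude it, so it mainly reaches DNA in cells already dead. Heating could briefly make some survivors leaky, but the dye would have to disable a substantial share of them to matter: losing half would add roughly one doubling time. That seems unlikely with exposure following treatment. Replacing half the medium with the same concentration also does not build up free dye.

I also wonder about imaging, through phototoxicity or cooling. Nine or so brief sessions are a tiny fraction of three weeks, and the excited, DNA-bound dye sits mostly in dead cells. With ordinary exposures, I would expect little effect on the cells driving regrowth, and the untreated spheroids share that handling.

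I expect the measured delays to be about the same as those in ordinary medium, within normal experimental variation, for both lines. Any limits from feeding in 200 μl apply equally to both arrangements. I would run it as planned, taking delay from the diameter curves and using fluorescence as supporting evidence of cell death.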